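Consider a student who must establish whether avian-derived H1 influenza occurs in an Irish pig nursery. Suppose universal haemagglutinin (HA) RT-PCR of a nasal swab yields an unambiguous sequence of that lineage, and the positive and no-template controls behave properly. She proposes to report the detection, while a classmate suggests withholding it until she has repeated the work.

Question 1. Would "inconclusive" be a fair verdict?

A quick verdict of "inconclusive" would throw away a valid detection. Her sequence is clear, her controls are sound, and she has been asked only whether this lineage occurs in the nursery.

Question 2. When would her choice of primers be a concern?

It would matter if positive swabs gave no readable sequence, or if she were setting out to type a whole collection. Not every universal HA set copes with European pig swabs, and one is known to fail on most of them, including strong positives. For that job she should begin with the pan-HA-SIV pool, which contains a pair for each of the four swine lineages and has its own thermal programme. It salvages roughly two thirds of the failed swabs, though not many past matrix Cq 30.

Question 3. Does that concern change today's report?

It does not, because the failure consists of getting no reliable sequence, and she has one. She is making no claim about other lineages or other pigs. She should report avian-derived H1 as detected.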